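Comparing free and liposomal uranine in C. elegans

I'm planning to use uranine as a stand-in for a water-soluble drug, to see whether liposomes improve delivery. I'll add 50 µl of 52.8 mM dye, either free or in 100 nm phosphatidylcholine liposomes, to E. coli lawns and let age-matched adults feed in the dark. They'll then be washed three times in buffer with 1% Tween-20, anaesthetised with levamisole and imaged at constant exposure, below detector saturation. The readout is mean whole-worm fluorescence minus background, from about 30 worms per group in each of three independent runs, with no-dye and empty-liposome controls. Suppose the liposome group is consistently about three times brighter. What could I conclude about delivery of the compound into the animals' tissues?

Consider what happens to the dye as a worm feeds. The pharynx traps particles and expels much of the surrounding liquid, so dye inside liposomes can be swallowed more efficiently than free dye, which also diffuses away into the agar. It then sits in the gut lumen, which is still outside the tissues. Uranine is largely anionic and crosses membranes poorly, so absorption is a separate hurdle.

Your washes clean the cuticle but do not flush the gut. Off food, pumping and defecation slow, and levamisole then paralyses the animal, so it can reach the microscope with dye still inside. Whole-worm fluorescence counts that along with anything absorbed. A more heavily loaded lumen could easily supply the entire threefold difference, and neither dye-free control would reveal it.

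Uranine also self-quenches strongly at 52.8 mM and dims at the acidic pH of the gut. Brightness therefore depends on release from liposomes and on location, so three times the signal need not mean three times the dye.

You could conclude that liposomes increase worm-associated fluorescence, most likely through greater ingestion, but you would not have shown better delivery into tissues. To test that, use confocal sections to measure dye within intestinal cells and the body cavity separately from the lumen, allowing for gut granule autofluorescence with your controls. Also chase worms on dye-free food for roughly 30 to 60 minutes, confirming that the lumen clears. A persistent excess beyond the lumen would support improved uranine delivery.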